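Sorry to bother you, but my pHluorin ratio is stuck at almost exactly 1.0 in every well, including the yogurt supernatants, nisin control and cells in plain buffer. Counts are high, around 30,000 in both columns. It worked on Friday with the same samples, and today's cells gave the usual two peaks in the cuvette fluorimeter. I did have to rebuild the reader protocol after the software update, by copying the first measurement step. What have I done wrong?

Most likely the copied step still has the first step's excitation wavelength, so you're measuring the same thing twice. That gives 1.0 whatever is in the well, and your two cuvette peaks show that the cells are fine.

Open the second step and check that one read excites at about 400 nm and the other at about 470 nm, both with emission near 510 nm. Friday's export may list the exact wavelengths and gains in its header, so copy those if you can. Then reread just the buffer and nisin wells. Nisin should give a clearly lower 400/470 ratio.

If the wavelengths already differ, look at the raw counts:

- If the columns match to the last digit, the export or calculation is probably using one measurement twice. Give the steps different names and reselect them.
- If they differ only slightly, the reader is probably still running the duplicated settings. Delete the second step and create it from scratch.

Should that fail, run an excitation scan from 350 to 490 nm on the plate and take the two values from it, or measure your key samples in the cuvette.

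Today's ratios can't be recovered from a single wavelength, so reread the plate, or set up a fresh one if it has sat well beyond your usual incubation time.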